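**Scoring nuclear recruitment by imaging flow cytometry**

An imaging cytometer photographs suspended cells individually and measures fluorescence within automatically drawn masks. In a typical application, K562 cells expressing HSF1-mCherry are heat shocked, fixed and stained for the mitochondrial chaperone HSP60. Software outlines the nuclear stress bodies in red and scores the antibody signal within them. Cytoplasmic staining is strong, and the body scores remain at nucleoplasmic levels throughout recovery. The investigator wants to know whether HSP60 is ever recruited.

Each score arises from antibody that has reached an epitope and bound it. A body that blocks entry or conceals the epitope can therefore score like one with no recruitment, however well the cytoplasm stains. Collecting more events cannot correct this, and an anti-mCherry control may pass while HSP60 stays hidden.

Include tubes in the first run that let the HSP60 antibody face a known positive.

1. Express GFP-HSP60, alone and with the marker. Omit the mitochondrial import signal and preserve the epitopes.
2. Heat shock and stain all tubes alike, using a far-red secondary.
3. Gate on cells with green stress bodies, including low expressers, and confirm antibody labelling of their diffuse fusion.
4. Divide body-mask intensity by surrounding nuclear intensity in green and far-red, subtracting background first. Optimise acquisition separately for endogenous samples.

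If far-red follows green, report no detectable endogenous enrichment. If far-red stays flat, report recruitment as undetermined and consider tagging the endogenous gene. Without green bodies, the antibody is still untested. The fusion establishes detectability only, and the narrow evidence for this failure does not show how common it is.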